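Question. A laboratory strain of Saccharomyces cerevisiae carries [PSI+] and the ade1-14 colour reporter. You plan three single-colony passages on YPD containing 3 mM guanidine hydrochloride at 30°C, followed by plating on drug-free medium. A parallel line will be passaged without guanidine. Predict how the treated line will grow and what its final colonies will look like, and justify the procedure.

Model answer. The procedure trusts a conventional dose of one inhibitor. Such trust fails if a second affected process contributes to the outcome, as when the Notch inhibitor DAPT also lowers calcium entry and makes Notch seem responsible for too much.

Guanidine's counterpart is a growth inhibition that emerges in the cold. Near 22°C, 3 mM can deny even wild type its colonies, particularly at low cell density, which stalls curing and falsely suggests that growth requires Hsp104. These passages are at 30°C, where that dose barely affects growth.

The cells should therefore divide almost normally, diluting out prion seeds while Hsp104 is inhibited. Use 3 mM as planned, complete the three passages, and score on drug-free medium, expecting mostly red, cured colonies from the treated line and white or pink ones from the control.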